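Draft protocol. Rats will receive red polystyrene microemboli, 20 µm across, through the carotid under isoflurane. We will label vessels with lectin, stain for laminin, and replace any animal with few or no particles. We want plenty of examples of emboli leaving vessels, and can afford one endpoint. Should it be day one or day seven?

Comments. Failed injections are the obvious concern, but your replacement rule covers them.

A week with no observations invites another question, because anything the body removes during a wait is missing from the final count. Small fibrin clots can vanish from rat brain within a day, and must be sought in the first hours. That problem requires a particle that can be broken down, however, and rats cannot digest polystyrene. Waiting simply gives your emboli time to move. Nearly all should still be inside vessels on day one, whereas roughly half should be leaving or outside after a week.

1. Choose day seven, with no earlier group.
2. Give the lectin intravenously before fixation, and stain for laminin as planned.
3. Score each particle as in the lumen, outside the lumen but within laminin, or beyond laminin.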